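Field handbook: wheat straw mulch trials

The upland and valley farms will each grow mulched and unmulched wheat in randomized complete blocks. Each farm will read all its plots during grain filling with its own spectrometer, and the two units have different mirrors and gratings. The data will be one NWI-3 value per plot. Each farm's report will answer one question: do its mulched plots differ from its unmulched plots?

Rejecting these results because the spectrometers differ would waste two sound experiments. Wheat NWI-3 is offset between two configurations of one model differing in mirrors and grating, though this has been reported only in passing. That matters when values from different setups are pooled or compared, which requires reading shared plots simultaneously and verifying any correction. Here, each comparison stays within one instrument.

1. Keep each farm's panel, height, field of view and processing constant, so that both treatments share one measurement scale.
2. Read the plots block by block, so that changing conditions affect the treatments similarly.
3. Calculate (R970 − R880)/(R970 + R880) for every plot, because the plot is the experimental unit.
4. Subtract the unmulched value from the mulched value within each block. Any offset common to both cancels, whatever its cause.
5. Test those differences with the usual paired t test, separately for each farm, because each report concerns only its own treatments.
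6. Report each farm's mulch effect and confidence interval without an instrument correction, since neither result uses the other farm's readings.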